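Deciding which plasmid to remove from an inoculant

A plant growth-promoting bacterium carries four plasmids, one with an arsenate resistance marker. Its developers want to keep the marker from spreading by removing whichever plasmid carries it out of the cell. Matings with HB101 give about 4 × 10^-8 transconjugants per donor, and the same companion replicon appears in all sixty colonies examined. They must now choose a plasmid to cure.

Curing that companion could leave another exit open. When transfer is rare, the products recovered can depend on the recipient, even between recA⁻ E. coli strains. Before choosing, cross the same donor cultures with counterselectable HB101, DH5α and a non-K-12 strain, typing 20–30 colonies each. Experience elsewhere is inconsistent, so check whether the profiles actually differ.

Then transform each product into one plasmid-free background and re-mate into a common recipient and the original. Greatly increased transfer suggests a rare rearrangement that subsequently spreads easily. Base the curing decision on every route found.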